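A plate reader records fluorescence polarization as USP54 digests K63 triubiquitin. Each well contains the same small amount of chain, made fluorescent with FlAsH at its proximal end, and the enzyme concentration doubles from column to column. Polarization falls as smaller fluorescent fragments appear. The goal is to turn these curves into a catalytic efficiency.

Well below KM, substrate disappears according to d[S]/dt = −(kcat/KM)[E][S]. Integration gives a remaining fraction of exp(−k_obs·t), where k_obs = (kcat/KM)[E].

Now suppose the label leaves only a fraction f of normal activity. Then k_obs = f(kcat/KM)[E]. The traces can still be exponential and the enzyme plot straight, so good fits cannot expose the loss. Raising [E] cannot separate f from kcat/KM either.

FlAsH impairs USP54, which puts f below one on any instrument. Its value is not established and need not be constant, so you cannot divide it out.

You therefore need a substrate for which f is demonstrably near one. Couple TAMRA–maleimide to a lone cysteine in a C-terminal tail on the proximal ubiquitin, and remove free dye. Pick an enzyme concentration using unlabeled chains, where f equals one by definition, and verify on Coomassie gels that the TAMRA chains keep pace. Then record polarization with 50 nM substrate and roughly 0.06–4 µM enzyme. Within the linear range, the slope of k_obs against [E] now estimates kcat/KM.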